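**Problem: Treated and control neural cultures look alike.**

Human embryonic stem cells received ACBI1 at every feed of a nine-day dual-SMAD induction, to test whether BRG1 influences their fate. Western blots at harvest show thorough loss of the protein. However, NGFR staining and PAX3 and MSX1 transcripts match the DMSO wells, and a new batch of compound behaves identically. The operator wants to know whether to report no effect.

**Likely cause:** Depletion came too late. Even rapid degradation may leave BRG1, or the chromatin state it maintains, in place as induction begins.

**Remedy:** Repeat with 0.5 µM ACBI1 added 24 hours before induction and renewed daily. Verify BRG1 loss and preserved OCT4 and NANOG on day 0. Compare this arm with starts on days 0–3, all dosed to the end. Separately, wash pretreated wells out on days 0–3. Expect full crest induction to need exposure from day −1 until about day 2. Evidence covers only one line, so use both series to establish your window.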